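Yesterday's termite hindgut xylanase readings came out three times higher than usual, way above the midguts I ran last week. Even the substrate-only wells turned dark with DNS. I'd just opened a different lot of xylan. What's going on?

The new xylan almost certainly contains more reducing sugars or short oligosaccharides, which react with DNS without any enzyme. Less likely, the buffer is contaminated or microbes have degraded the stock.

Run DNS on buffer alone, yesterday's stock and fresh solutions of each lot. If both new-lot preparations darken, it's the lot. If only yesterday's does, remake it. If buffer alone darkens, replace the buffer and DNS.

For a bad lot, switch to a purer xylan, or precipitate it with three volumes of ethanol, wash with 80% ethanol and dry.

Subtracting yesterday's substrate blanks may rescue the readings if they stayed within the linear range. However, lots also differ in digestibility, so rerun hindguts and midguts together on one lot, with substrate-only and extract-only blanks, before comparing them.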